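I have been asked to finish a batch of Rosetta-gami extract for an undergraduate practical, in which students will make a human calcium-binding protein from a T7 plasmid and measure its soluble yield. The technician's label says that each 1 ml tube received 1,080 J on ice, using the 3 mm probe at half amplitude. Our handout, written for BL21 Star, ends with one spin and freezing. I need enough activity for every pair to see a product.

My dose is 1,080 J/ml, roughly twice the likely optimum. Direct freezing suits about 540 J/ml, but harsher lysis costs activity that a warm run-off incubation can partly recover. Strain alone therefore cannot settle this.

I will add DTT to 3 mM, clarify (12,000 × g, 10 minutes, 4°C), and freeze half. The rest gets an hour at 37°C and another spin before freezing. I expect that half to win, but evidence across proteins is sparse, so I will compare soluble yields of our own target. If we lower the energy, I must decide again.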